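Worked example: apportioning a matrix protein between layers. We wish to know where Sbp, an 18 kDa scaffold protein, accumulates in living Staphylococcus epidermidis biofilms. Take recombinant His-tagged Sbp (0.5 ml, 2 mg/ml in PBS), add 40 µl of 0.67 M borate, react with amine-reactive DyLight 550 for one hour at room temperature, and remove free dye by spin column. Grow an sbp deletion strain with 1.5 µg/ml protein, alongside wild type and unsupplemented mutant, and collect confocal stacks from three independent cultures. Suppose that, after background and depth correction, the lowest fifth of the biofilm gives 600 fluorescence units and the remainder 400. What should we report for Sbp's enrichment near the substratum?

The dye reacts with lysines and the amino terminus, so could labelling alter how this small protein builds biofilm? It would have to block a binding surface or substantially change the charge. Routine labelling typically adds only one to a few dyes, scattered among different sites, so most copies of any given site remain free. The design also shows whether activity survives, since functional protein should restore the mutant towards wild-type biofilm. There is little reason to discount the images.

Taking the readings as summed intensities, the lowest fifth holds 600/(600 + 400) = 60% of the signal in 20% of the depth. Its signal per unit depth is 600/0.2 = 3,000, against 400/0.8 = 500 for the remainder and 1,000 for the whole biofilm. Calculate these values for each culture and give the mean and spread of the three.

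We report that 60% of the labelled Sbp lies in the lowest fifth, a threefold enrichment over the biofilm average and six times the concentration in the overlying layers.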